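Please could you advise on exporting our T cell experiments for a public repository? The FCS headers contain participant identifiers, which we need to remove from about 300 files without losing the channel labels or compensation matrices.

I'd script this in R with flowCore, writing cleaned copies and keeping only an approved list of keywords, since identifiers can hide in unexpected vendor fields.

1. Confirm that your consent and ethics approval cover public sharing. Assign new random sample codes, and store the key securely away from the upload folder.
2. Use read.FCSheader to list every keyword and its unique values across all files. Look especially at $FIL, $SRC, $SMNO, $COM, dates, tube and experiment names, and file paths.
3. Read each file with read.FCS, setting transformation = FALSE and truncate_max_range = FALSE to preserve the values. Don't apply compensation.
4. Keep the required structural keywords, the parameter keywords (including $PnN and $PnS for channels and markers), $TIMESTEP, $CYT and the matrix, usually stored as $SPILLOVER or SPILL. Remove the rest unless needed.
5. Save with write.FCS under coded filenames. Try five files first, covering your different panels and instruments.
6. Reopen the outputs and compare event counts, values, labels and matrices with the originals. Search every output for known identifiers, including any FILENAME or GUID fields added by the software, and inspect a few in your usual analysis program.
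7. Upload with a coded sample sheet, panel description, gating strategy and cleaned compensation controls, using MIFlowCyt as your checklist.

If you adjusted compensation in FlowJo or similar software, the final matrix lives in the workspace, and the FCS file holds only the acquisition version. Export the final one as a CSV and state which files it belongs to. Leave out the original workspaces, as they also contain identifiers.

If you'd rather not script, a dedicated FCS de-identification tool is fine, with the same checks afterward. Avoid ordinary text editors, which can corrupt the byte offsets and binary data. If consent doesn't cover open release, use a controlled-access repository.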